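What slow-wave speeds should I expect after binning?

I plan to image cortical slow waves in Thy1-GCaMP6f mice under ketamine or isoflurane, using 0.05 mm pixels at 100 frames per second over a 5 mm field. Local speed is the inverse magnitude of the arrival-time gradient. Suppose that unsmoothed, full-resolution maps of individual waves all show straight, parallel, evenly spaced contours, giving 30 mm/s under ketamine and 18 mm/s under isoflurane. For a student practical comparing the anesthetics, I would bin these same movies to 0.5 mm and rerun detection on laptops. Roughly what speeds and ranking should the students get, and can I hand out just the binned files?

We can start with how long a wave takes to cross one of the new pixels. At 30 mm/s, 0.5 mm takes about 17 ms, and at 18 mm/s it takes about 28 ms, against a frame interval of 10 ms. We keep a ten by ten grid, so the delay between the outermost pixel centers is about 15 frames under ketamine and 25 under isoflurane. That difference is easy to resolve.

Where we might expect trouble is in averaging away fine structure. If fronts were wrinkled or locally stalled, binning would flatten their gradients and raise the inferred speeds, possibly more for one anesthetic. But our unsmoothed, individual waves already have straight, parallel, evenly spaced contours. Arrival time is therefore a plane, and averaging a plane over equal squares leaves its slope unchanged, whichever way it points.

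Each binned trace does get smeared by the 17 or 28 ms crossing time, and GCaMP6f adds its own lag. Both effects are the same across the field, so they drop out when we take the gradient. Frame rounding could scatter local estimates, but the original pixels were only about 2 to 3 ms apart, so timing is ten times less demanding after binning. Averaging a hundred pixels also reduces noise. Nor should we confuse successive waves, since at around one per second they are separated by centimeters, far more than a bin.

The students should get about 30 mm/s under ketamine and 18 mm/s under isoflurane, with ketamine still roughly 1.7 times faster. Given the planar waves you describe, we can be confident of that, and you can hand out just the binned files.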